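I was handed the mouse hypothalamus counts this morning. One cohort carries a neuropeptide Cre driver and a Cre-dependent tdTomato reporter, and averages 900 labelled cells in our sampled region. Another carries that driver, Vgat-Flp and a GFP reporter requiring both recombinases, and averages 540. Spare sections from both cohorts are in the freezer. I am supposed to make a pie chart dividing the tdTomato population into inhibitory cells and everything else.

A pie chart assumes that the GFP cells all fall within the tdTomato population. These are different mice with different reporters, though, and the GFP reporter might reveal cells that tdTomato misses. I cannot yet justify either 60% or a remainder of 360.

I will run Vgat in situ hybridisation on the spare tdTomato sections. For each mouse, I will divide double-positive cells by all tdTomato cells, and count tdTomato cells lacking Vgat as the remainder. Meanwhile, I will plot the cohorts separately, with genotype, spread and sample size.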